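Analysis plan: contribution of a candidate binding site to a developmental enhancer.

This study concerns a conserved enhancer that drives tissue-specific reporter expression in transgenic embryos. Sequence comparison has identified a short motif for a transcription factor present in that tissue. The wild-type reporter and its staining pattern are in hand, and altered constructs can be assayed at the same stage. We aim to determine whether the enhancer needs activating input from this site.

The primary comparison will be between substitution of the site and removal of its surrounding region. Substitutions alone can overstate necessity, because each may produce local damage that disables an otherwise functional enhancer.

1. We will make two different substitutions spanning the motif and preserving spacing.

2. We will remove the site with its neighborhood, using two nested truncations if it is near an end, since deeper cuts may remove other inputs. A central site will require internal deletions, which also change spacing. Deleting only the motif could reproduce the local damage.

3. We will assay all constructs beside wild type, recording expressing embryos out of all transgenic embryos, plus pattern and strength in each tissue.

4. Reduced expression from both designs will support activating input, with the caveat that deletions remove neighbors. Reduction from deletion alone will implicate other removed sequence. If neither reduces expression, we will seek redundant sites and repeat the substitution in an active fragment lacking them.

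5. If substitutions silence the enhancer but deletion does not, we will conclude that the remainder can work without this input. We will then invert 50–80 bp around the site, with and without a substitution, repeating with different breakpoints to control for junctions. Restored mutant expression will support local disruption only if the unmutated inversion is also active.

6. Before rejecting activating input, especially if inversion fails to rescue, we will mutate neighboring sites alone and with the original substitution. Increased or restored expression will suggest that deletion removed both an activator and a repressor.

Evidence for inversion rescue is narrow, its mechanism is inferred, and loosely organized enhancers may behave differently. Truncation results can also vary between systems, so we will rely on our own side-by-side comparisons. Any claim about long-range regulation of the native gene will require editing the endogenous enhancer.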